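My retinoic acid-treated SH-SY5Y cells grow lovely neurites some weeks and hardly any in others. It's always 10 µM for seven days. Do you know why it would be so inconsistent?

My first suspect is the retinoic acid itself. It degrades with light, air and repeated thawing, so your nominal 10 µM may vary considerably. Make a 10 mM stock in dry DMSO under dim light and store single-use aliquots in the dark at -80°C. Add it to medium just before feeding, every two days.

Next comes the state of the cells. SH-SY5Y cultures contain neuroblast-like cells and flat, epithelial-like cells that make few neurites, and the balance drifts with passage and handling. Stay within about ten passages of a good thaw, and trypsinize briefly to leave the stickier flat cells behind. Crowding also suppresses outgrowth, so count them and seed around 10,000 to 20,000 per cm².

Serum is the third candidate, since lots differ and 10% keeps cells dividing. Use one lot at 1 to 3% during differentiation.

To find the culprit, compare old and fresh retinoic acid on current and early-passage cells in one plate, at the same density and serum level. Differences should show by day four or five. Your notes may also reveal whether bad weeks followed older stocks or later passages.

If it's still patchy, test for mycoplasma, then try laminin-coated plates with five days of retinoic acid followed by about a week of 50 ng/mL BDNF in serum-free medium, which usually gives more uniform networks.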